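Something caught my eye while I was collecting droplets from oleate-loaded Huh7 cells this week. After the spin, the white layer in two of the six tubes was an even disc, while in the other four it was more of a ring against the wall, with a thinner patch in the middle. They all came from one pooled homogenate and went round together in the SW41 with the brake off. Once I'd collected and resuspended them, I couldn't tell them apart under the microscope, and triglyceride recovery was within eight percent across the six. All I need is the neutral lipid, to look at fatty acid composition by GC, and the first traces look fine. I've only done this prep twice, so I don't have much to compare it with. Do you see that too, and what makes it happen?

Both patterns are normal for floated droplets, and nothing here suggests a problem. The likeliest cause is the meniscus. As the rotor stops and the surface curves again, the buoyant layer tends to gather at its highest point, against the wall, where it clings to the plastic. Small differences in fill height, wall wetting or handling are probably enough to decide whether it stays a disc or opens into a ring.

With one homogenate, matching microscopy and triglyceride recovery within eight percent, you can treat all six as equivalent and carry on with the GC. The layer's shape shouldn't affect fatty acid composition. When you get a ring, just run the pipette tip around the wall as you collect, since that's where droplets get left behind.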